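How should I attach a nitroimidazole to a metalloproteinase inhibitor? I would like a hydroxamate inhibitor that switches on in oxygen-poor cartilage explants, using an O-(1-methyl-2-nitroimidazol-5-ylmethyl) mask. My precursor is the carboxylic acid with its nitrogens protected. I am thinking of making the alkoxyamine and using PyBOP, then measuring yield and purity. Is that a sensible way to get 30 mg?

Coupling is attractive because it guarantees the oxygen linkage, but chemists who handle that particular alkoxyamine find it unstable. You can bypass it by forming the hydroxamic acid and alkylating that. This gives around 70–85% on di-Boc panobinostat, where it is established at small scale, so your scaffold needs a pilot.

Give the acid 4 hours with carbonyldiimidazole (1.5 equivalents) in dry THF at room temperature, followed by 19 hours with hydroxylamine hydrochloride (2.0 equivalents). Isolate the product and dissolve it in dry DMF (1.5 mL per 0.57 mmol). Add sodium hydride (1.5 equivalents) at −5 °C, wait 10–20 minutes, then add the chloromethyl nitroimidazole (1.1 equivalents). Stir for 18 hours at room temperature, and check the linkage by carbon NMR. The chloride is a hazardous alkylator. Keep the reaction small and unheated because of runaway risk.

If your inhibitor is base-sensitive, first couple a few milligrams of just-made alkoxyamine beside a nitrobenzyl control, and keep that prompt coupling if internal-standard NMR shows both work well. Otherwise, go straight to the alkylation pilot.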